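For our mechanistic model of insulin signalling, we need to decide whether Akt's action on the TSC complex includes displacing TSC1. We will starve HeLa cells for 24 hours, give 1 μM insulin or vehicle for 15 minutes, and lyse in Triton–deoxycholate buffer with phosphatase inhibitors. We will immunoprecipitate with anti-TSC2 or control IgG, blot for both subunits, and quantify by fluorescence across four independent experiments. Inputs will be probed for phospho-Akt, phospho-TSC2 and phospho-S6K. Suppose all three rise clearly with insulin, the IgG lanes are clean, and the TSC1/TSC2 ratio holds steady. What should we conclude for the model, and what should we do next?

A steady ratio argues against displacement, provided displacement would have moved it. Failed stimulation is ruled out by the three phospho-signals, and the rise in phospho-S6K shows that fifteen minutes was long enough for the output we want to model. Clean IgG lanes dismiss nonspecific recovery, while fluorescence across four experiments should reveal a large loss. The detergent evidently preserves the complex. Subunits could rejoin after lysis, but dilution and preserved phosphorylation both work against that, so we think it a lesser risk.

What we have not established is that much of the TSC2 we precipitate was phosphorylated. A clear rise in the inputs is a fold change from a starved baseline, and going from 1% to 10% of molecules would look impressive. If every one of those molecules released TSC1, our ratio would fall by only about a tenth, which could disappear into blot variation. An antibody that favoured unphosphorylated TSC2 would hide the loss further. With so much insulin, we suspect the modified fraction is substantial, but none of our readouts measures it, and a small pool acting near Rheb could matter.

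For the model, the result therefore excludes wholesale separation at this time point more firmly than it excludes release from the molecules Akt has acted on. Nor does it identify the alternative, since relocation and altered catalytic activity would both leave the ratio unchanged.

Which bait would concentrate the complexes most likely to be altered? Phosphorylation marks those that Akt has visited, but the mark can outlast the visit. If TSC1 is displaced only while the kinase is bound, even a phospho-TSC2 precipitate could consist mostly of reassembled complexes. Pulling on Akt itself selects the ones it currently holds, and since kinase contacts tend to be brief, these may be a tiny share of the total.

We will keep displacement as an unresolved step and precipitate total Akt after vehicle or insulin, blotting for the kinase and both subunits. Whether enough complex survives washing is uncertain, so we will first confirm recovery over IgG from a generous amount of lysate. If insulin lowers TSC1 per TSC2 while TSC2 per Akt holds, we will provisionally include displacement in the Akt-bound state, recognising that a preference for TSC1-free TSC2 could look the same. A steady ratio in that pool would be much better grounds for omitting the step.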